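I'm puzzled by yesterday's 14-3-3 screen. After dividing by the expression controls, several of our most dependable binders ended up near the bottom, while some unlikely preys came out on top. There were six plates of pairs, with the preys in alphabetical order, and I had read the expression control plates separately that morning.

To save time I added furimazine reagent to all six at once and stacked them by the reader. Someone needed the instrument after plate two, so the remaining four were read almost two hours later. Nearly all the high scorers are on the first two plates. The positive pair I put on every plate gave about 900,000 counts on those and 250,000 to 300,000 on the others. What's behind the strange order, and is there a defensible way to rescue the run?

The order almost certainly reflects signal decay during the wait. Furimazine signal fades substantially over two hours, and your positive pair shows a drop of 3 to 3.6 times. The expression plates were read separately, so dividing by them left that loss in place, favouring preys early in the alphabet.

You can probably rescue the run as a provisional screen, because every plate has the same control.

1. Subtract each plate's blank, divide each well by that plate's blank-subtracted positive, and then apply the expression correction. Use individual plate factors, since the later plates differ too.

2. Plot corrected scores by plate. The step after plate two should vanish, and your dependable binders should recover. Shared negatives provide an independent check, as do plate medians, although alphabetical order can cluster families of real binders.

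3. Flag late wells close to the blank as unmeasured, since scaling cannot recover a lost signal. Treat the brightest pairs cautiously too, because they consume substrate faster. If your positive faded more than typical wells, the correction will inflate weak pairs on the late plates.

4. If a step remains, rank within each plate using robust z-scores of the log ratios. This assumes most preys don't bind, so use the negative controls as your baseline if the library is rich in 14-3-3 partners.

5. Retest about 20 pairs from a fresh transfection on one plate, including the surprising winners, the demoted binders and some middling pairs from both groups. Agreement with the corrected ranking justifies using it to pick candidates, with the delay and correction reported. If they disagree, repeat plates three to six alongside one early plate.

Adding fresh substrate to yesterday's plates won't give comparable data. Next time, add reagent to one plate at a time and read after a fixed interval, such as ten minutes, so an interruption leaves the others untouched. Randomize the preys, and put strong, weak and negative controls on every plate.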